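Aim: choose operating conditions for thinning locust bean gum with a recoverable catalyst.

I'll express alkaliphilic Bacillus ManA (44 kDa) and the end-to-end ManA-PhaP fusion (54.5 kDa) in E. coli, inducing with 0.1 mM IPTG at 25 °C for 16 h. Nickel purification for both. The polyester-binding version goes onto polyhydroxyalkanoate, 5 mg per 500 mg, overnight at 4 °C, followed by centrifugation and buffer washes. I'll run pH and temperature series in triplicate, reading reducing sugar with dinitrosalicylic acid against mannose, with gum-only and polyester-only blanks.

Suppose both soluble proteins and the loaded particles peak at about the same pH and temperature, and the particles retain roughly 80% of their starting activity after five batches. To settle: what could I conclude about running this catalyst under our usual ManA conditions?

The activity passes through three stages before it becomes a number: the fusion is made, it is held on the polyester, and it releases reducing ends from the gum. At the first stage, PhaP could distort ManA and shift its preferred conditions. The soluble pair tests this directly, and matching peaks exclude a shift large enough to alter the operating choice. Some fusion protein could still be inactive, but that would affect the dose needed.

During loading, unbound protein leaves in the supernatant and washes, so the particles may carry less than 5 mg. More could detach in warm alkaline gum, making the particle profile resemble that of free enzyme. However, retaining 80% after five batches corresponds to roughly 5% loss per reuse, including desorption, inactivation and unrecovered powder. Provided the assays are in their linear range, leakage large enough to dominate the signal would probably have depleted the particles much faster.

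The cleaved gum stays mostly in solution, where its new reducing ends react with dinitrosalicylic acid. Polyester hydrolysis gives hydroxy acids that are essentially non-reducing, and the blanks cover background from both materials. Reducing ends are not proportional to viscosity loss, but ManA cuts within chains, and a few cuts per chain thin the gum substantially. The assay is therefore a reasonable guide to conditions, although it does not give the thinning time.

The results would support running the immobilised catalyst at the usual ManA pH and temperature. Neither fusion nor attachment has appreciably moved the optimum, and about four-fifths of the activity should remain after five batches of the tested length and conditions. Particle dose and batch time should be set from the measured particle activity and the target viscosity, since matching optima do not imply equal activity per milligram.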